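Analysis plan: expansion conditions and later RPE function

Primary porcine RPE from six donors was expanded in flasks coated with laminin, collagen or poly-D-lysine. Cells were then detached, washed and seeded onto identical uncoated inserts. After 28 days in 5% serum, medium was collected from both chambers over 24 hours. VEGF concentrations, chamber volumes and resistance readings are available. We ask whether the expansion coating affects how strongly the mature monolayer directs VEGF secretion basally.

The primary endpoint will be the basal:apical VEGF ratio. This measure can misrank cultures when medium is collected briefly from inserts bearing different coatings, possibly because material beneath the cells retains VEGF. Here the coatings were used only in the flasks. Every group was assayed on the same uncoated membrane for a full day, so the usual secretion analysis answers the question.

1. Each concentration will be multiplied by its chamber volume to obtain the amount of VEGF.
2. The basal amount will be divided by the apical amount for each insert. A ratio greater than one will be read as predominantly basal secretion.
3. Ratios will be log-transformed, and replicate inserts averaged within each donor and expansion condition.
4. Conditions will be compared with donor as a blocking factor. Differences will be reported as fold changes with 95% confidence intervals.

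Amounts in each chamber will accompany the ratios to show which side accounts for any change. Resistance will be reported as a continuous measure of barrier quality. A consistently higher ratio across donors will be interpreted as more strongly basal secretion.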